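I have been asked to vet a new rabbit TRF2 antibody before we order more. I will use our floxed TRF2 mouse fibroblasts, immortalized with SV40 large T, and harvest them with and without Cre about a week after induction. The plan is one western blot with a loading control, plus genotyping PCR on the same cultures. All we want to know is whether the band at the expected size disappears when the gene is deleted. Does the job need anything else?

This pairing of cells and deletion gives me a moment's pause. Large T fibroblasts still induce Cdkn1a and other p53 targets after losing TRF2, and they stop proliferating. If I were predicting flat p53 targets, or blaming some missing effect on p53 inactivation, I would first have to measure Cdkn1a, Mdm2 and Gdf15 against undamaged controls.

But my only question is whether a band goes away with the protein. Nothing in that reasoning requires p53 to be off. A specific band should fade in the deleted culture whatever the p53 targets do, so measuring them would not change my verdict on the antibody.

What matters is efficient deletion and equal loading. I will confirm recombination by PCR, seed enough cells to allow for poor growth after Cre, and run equal amounts of protein side by side. I will image the whole membrane so that I can see any cross-reacting bands. If the expected band disappears while the loading control holds steady, I will approve the order.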